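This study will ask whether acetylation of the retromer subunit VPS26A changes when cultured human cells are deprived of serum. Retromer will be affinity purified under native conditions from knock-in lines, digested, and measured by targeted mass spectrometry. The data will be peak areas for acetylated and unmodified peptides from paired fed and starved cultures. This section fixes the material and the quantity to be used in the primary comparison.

The primary analysis will use untagged VPS26A recovered through tagged VPS35, its stable partner. Tagging VPS26A itself, even with a short epitope, could suppress its acetylation in the cell, and no instrument can detect a modification that was never added. We will divide each acetylated peptide's area by VPS26A abundance, estimated from its unmodified peptides, and compare conditions. Evidence for such suppression is limited to blots of one yeast protein, so we will check directly: tagged VPS26A will be admitted to later experiments only if its normalized acetylation matches the untagged protein's.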